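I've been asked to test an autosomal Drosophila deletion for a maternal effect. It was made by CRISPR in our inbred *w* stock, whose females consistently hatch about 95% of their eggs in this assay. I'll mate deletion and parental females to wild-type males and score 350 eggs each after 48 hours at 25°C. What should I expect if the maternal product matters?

Lethality from the embryos' own genotype isn't a concern, since each gets a good copy from its father.

I am letting one inbred stock define normal, though, and stocks can carry unsuspected faults. A common yeast plasmid harbours an extra RNA gene that reportedly spoils protein cross-linking experiments. In flies, *bw; st* parents can lose half their eggs, apparently at the first mitosis, obscuring a mutant's effect unless one adds balancer sisters and stages embryos.

That requires a parent that hatches badly, and ours is already known to hatch well under these conditions. I'll run the two crosses as planned and compare the fractions hatched. I expect about 95% from the parent, and a lower rate from deletion mothers if the product matters for hatching.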